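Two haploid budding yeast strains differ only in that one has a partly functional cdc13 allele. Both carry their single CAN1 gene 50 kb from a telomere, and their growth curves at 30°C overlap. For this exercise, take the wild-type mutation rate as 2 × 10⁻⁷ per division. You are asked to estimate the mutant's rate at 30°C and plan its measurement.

Question 1. What rate should you predict?

Predict about 8 × 10⁻⁷, a fourfold rise. Matching growth curves do not confine resection to the tip. A subset of cells can expose hypermutable single-stranded DNA for over 70 kb, with the effect on mutation disappearing around 90 kb.

Question 2. How could so few cells matter so much?

The fold increase is approximately 1 + p(h − 1), where p is the share of surviving divisions exposing CAN1 and h is its relative mutability while exposed. Illustrative values of p = 0.02 and h = 150 give about four, although 98% of divisions never expose the gene.

Question 3. The forecast rests on one allele and one arm. How would you verify it here?

Score Ddc1 foci and add reporter positions, including one beyond 90 kb. Grow twelve or more cultures per strain at 30°C, using 23°C for maintenance and selection. Convert mutant frequency f and final cell count N into rates with μ = f/ln(Nμ), then compare medians and 95% confidence intervals. The excess should decline inward and require REV3.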